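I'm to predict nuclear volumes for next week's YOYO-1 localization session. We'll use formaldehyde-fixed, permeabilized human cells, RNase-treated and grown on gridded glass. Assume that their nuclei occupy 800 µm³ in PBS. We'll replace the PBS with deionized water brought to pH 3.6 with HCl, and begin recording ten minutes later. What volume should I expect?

The surroundings change almost instantly, just before a size measurement. Fixed objects can still respond to that, and I can't safely deduce the direction from salt concentration alone.

Here, osmotic reasoning predicts swelling, but these nuclei shrink, by roughly 40% within ten minutes. No mechanism is established, and the number has a narrow basis. My working estimate is 480 µm³, so the images would make the chromatin look too crowded.

To stay nearer 800, we should reach the low pH slowly, which greatly reduces distortion and gives better localization data. I'll seal the cells in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, and allow three to five hours to approach pH 3.7. The 40% estimate won't apply then, so I'll use the grid to measure the same nuclei by confocal before and after.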